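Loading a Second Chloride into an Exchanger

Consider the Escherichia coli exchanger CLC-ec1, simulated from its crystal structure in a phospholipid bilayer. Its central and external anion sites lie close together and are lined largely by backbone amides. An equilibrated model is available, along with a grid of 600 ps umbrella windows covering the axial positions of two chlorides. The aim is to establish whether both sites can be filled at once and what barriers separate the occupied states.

The customary treatment passes these windows straight to WHAM, which assumes that everything left unbiased has equilibrated. F357 can violate that assumption. Its ring points away from the ions, but its slowly flipping χ1 torsion couples to the amide that binds them. Unequilibrated rotamer mixtures can erase the doubly occupied minimum despite excellent overlap.

First plot the torsions of all site-lining residues in each window. Then compute two complete maps, restraining F357 χ1 near −160° in one and −70° in the other, just firmly enough to stop flips. Bias each ion separately, using 0.5 Å spacing and 20 kcal/mol/Å², and solve WHAM independently for each rotamer.

Next, profile χ1 with the sites empty, singly filled and doubly filled, using windows every 10° at 20 kcal/mol/rad². Runs begun from either rotamer must agree. An occupancy stabilized by a rotamer should also favor that rotamer.

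Label each map with its rotamer, because their energy zeros are unrelated. The −70° state rests on simulation rather than structural observation, so verify it in your own trajectories.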